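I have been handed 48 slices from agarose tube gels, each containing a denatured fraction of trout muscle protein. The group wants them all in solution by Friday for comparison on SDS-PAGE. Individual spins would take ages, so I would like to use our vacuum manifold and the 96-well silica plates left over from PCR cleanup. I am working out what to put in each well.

Protein from melted agarose apparently binds silica readily but is hard to release, unless a thiol was present during heating. My plates are silica too, so copying the DNA protocol risks stranding my samples. I will add fresh DTT to 1% before warming, with 5 M NaI, 1 M NaCl and a pH just below 5. Saving the DTT for elution would not suffice. After loading, I will rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris, pH 8. Evidence is sparse, so I will first try known loads with and without DTT.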